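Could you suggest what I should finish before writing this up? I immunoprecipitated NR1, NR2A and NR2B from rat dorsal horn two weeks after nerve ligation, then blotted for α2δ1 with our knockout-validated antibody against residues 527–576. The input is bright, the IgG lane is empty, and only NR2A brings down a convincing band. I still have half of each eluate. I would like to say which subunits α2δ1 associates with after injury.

Split your remaining eluates across replicate blots, with input and IgG controls, and probe for the α2 N terminus and for δ1. Your internal antibody could recognize the NR2A-bound pool yet miss α2δ1 bound elsewhere, which knockout validation cannot exclude. The empty NR1 lane is suspicious because assembled NR2A receptors contain NR1. Count a subunit as associated if both new signals reproducibly exceed IgG. Accept a negative only when all three antibodies show nothing despite good bait capture. Evidence is sparse and differing glycosylation is only a possible cause, so let these blots decide.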